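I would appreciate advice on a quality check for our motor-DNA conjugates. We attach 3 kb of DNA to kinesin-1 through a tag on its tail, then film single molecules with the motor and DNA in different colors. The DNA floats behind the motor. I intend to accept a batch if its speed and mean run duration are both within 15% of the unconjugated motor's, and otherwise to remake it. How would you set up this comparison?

Keep the speed criterion, but change the duration criterion, because it could reject good batches. Healthy conjugates may run about a third to a half longer. Matching durations sounds reasonable when drag is so small, but bulky DNA also slows a motor's departure after it lets go. The likely result is reattachment too fast to film, with two or more runs scored as one.

Within each movie, separate motors that travel with DNA from those that do not. Use long microtubules and gentle illumination so that even a doubled mean would be measurable. Apply one lower duration limit to both fits, and bootstrap the conjugate-to-bare ratio.

A ratio near 1.5 with normal speed is no reason to remake a batch, provided DNA alone does not adhere to microtubules. There is little evidence on the exact value, so establish your acceptance range from your own repeat preparations. You can check the explanation by raising the salt, which should narrow the difference.

Record both durations for future users. Anyone who anchors these conjugates should not assume the same gain, because tension makes detachments visible as backward slips.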